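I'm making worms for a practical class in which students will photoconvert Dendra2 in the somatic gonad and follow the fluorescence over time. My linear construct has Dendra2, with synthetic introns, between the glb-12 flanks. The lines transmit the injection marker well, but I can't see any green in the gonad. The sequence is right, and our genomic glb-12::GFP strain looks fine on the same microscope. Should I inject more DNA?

More DNA is unlikely to help, because your construct lacks the native glb-12 introns that your GFP strain retains. The flanks need them to work in the somatic gonad, whatever synthetic introns you include. Reinject the same construct with three short, purified genomic PCR products, one for intron 1, one spanning introns 2 and 3, and one for intron 4. Use 2–6 ng/µL of each. How much expression you will gain is uncertain, so check the gonads of several new lines against your old lines and the GFP strain before class.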